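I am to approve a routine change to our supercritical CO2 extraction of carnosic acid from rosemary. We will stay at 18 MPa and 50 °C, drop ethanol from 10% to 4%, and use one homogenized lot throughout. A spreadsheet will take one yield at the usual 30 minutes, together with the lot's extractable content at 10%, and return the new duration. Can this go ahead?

Variation between leaves comes to mind first, but a single blended lot takes care of that.

What bothers me is that the spreadsheet is told the final amount and solves only for speed. A calculation given a faulty premise will adjust whatever it can to match the data. Wastewater software does this when its reference genomes don't match the circulating viruses, and reports lineages that aren't there. If my content figure is too generous for 4% ethanol, I will get a sluggish rate and a schedule for collecting product that this fluid won't release. With one point, the fit will even be perfect.

I know that weaker conditions can lower the plateau in marigold. Elsewhere the results go both ways, with some weak extractions almost closing the gap, so I can't assume either for rosemary.

Before approving, I will collect ten-minute fractions for at least an hour at both ethanol levels. I will plot absolute yield per gram against solvent per gram and fit two plateaus, merging them only if the curves converge. Any extra time must be justified by the 4% curve's own tail.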